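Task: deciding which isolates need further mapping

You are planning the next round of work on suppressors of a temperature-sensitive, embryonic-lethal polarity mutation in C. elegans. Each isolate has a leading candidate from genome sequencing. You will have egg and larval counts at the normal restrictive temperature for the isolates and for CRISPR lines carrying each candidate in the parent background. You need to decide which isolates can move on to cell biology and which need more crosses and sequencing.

The usual rule is to remap any isolate whose CRISPR line hatches poorly. This can send you searching for a gene you already have, because a variant required for rescue in the isolate can look almost inactive in the parent at the same temperature. The effect is known from one allele suppressing a centriole duplication defect. Its frequency elsewhere is not established, so check your lines before scheduling crosses.

1. Pass any candidate that clearly rescues at the normal restrictive temperature. It needs no milder assay.
2. Score the other lines at both the normal temperature and a slightly cooler one. Half a degree can make weak rescue obvious, but treat it as a starting value. Measure the temperature at the plates, since small differences matter.
3. Put the unedited parent beside them at each temperature. Cooling may help it too.
4. Calculate viability as hatched larvae divided by eggs laid. Use the parent at the matching temperature as the baseline. If the candidate alone reduces viability, use baseline = parent's surviving fraction × candidate single mutant's surviving fraction.
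5. Record a line that clearly exceeds baseline only when cooler as carrying a partial suppressor.
6. Before rejecting any candidate, revert it to wild type in the original isolate. Compare the reverted and unreverted strains at the normal restrictive temperature. Loss of rescue shows that the isolate needs the variant, however poor the CRISPR line looks.

A gap between isolate and CRISPR line does not prove that there is a second suppressor to map. Other variants might add rescue, or the edited line might carry something harmful from the editing or the stock. The cause is unsettled. An independently edited line tests for an editing accident, but cannot exclude a variant already in the stock.

Advance an isolate to cell biology if its candidate rescues at either temperature, or if reversion removes or clearly reduces rescue. Return to mapping when all of these tests are negative.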